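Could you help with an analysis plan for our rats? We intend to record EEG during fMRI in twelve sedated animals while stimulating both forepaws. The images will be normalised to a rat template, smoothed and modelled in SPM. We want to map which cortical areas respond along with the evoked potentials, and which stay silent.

Establish which areas get tested before calling any silent. In human EEG-fMRI, cortex can appear dark enough for SPM to exclude it. This is known over left parietal cortex with a Philips Intera 3T, 32-channel BrainAmp and SPM8, so in rats it is a reason to check the whole brain.

By default, a voxel must exceed 80% of the global mean in every volume of every animal to reach the group map. Overlay individual and group masks on the template, calculate each area's coverage, and compare holes with each rat's mean image.

Where dark cortex with usable signal is excluded, average the smoothed, normalised means, M, into a grand mean, G. Multiply each rat's smoothed volumes by its own G / M, avoiding near-zero denominators. Refit both levels and inspect the new masks. Rescaling is workable, without being proven better than a mask change. It cannot fix darkness common to all rats, for which you can try a lower intensity threshold plus an explicit brain mask, at the risk of admitting noise.

Keep the default analysis if coverage and intensity are intact, and describe only tested areas as showing no detectable response.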